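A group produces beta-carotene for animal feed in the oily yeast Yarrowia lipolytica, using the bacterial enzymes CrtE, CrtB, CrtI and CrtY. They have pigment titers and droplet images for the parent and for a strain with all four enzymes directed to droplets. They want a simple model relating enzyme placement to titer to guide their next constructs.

All four fusions occupy the same finite surface. As a rough model, let enzyme i have n(i) anchored copies, each covering area a(i). With available area A, the sum of n(i) × a(i) cannot exceed A. Near that limit, adding one enzyme displaces another.

Each copy's benefit depends on where its substrate sits. The oil-to-water partition ratio is exp(−ΔG/RT), where ΔG is solvation free energy in triacylglycerol minus that in water, corrected for ionization. Strongly negative values favor anchoring, while enzymes with soluble substrates take space for less return. Anchoring everything can therefore lower titer, and one combined strain cannot separate displacement from fusion damage.

It follows that the group should anchor enzymes singly, beginning with the lowest ΔG. CrtY and CrtI lead because both act on hydrocarbons. Access also depends on direction, so each should be tried facing inward and outward. Only helpful fusions should be combined.

Whether Yarrowia's large droplets ever fill is uncertain, and co-anchoring results elsewhere are mixed. The test is titer(combination) divided by titer(best single fusion), which must reliably exceed one to justify combining.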